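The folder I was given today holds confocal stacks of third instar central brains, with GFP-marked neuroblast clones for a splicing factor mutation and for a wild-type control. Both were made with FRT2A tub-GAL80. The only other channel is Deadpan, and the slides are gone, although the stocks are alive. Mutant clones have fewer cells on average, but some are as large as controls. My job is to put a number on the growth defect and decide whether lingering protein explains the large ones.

Nothing in these stacks tells me which clones are homozygous. A central brain neuroblast can stop expressing its intact GAL80 and produce a whole green, heterozygous lineage. Such lineages would pull my mean toward the control. They might make up something like a fifth of the clones, but insertions differ too much for me to borrow that figure.

I will repeat the cross without heat shock, matching food, temperature, and age, and count neuroblast clones in every lobe, even empty ones. Calling that average b and the induced average m gives a false fraction f ≈ b/m. Leaky FLP makes real recombinants, so I also want heat-shocked larvae lacking FLP.

My adjusted size is then (observed mean − f × control mean)/(1 − f). I will bootstrap over brains and show it beside the raw mean as a sensitivity analysis, since it assumes normal heterozygotes and a background unaffected by induction. I must not drop clones for being large.

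Testing perdurance needs new clones with a GAL4-independent marker distal to the FRT on the GAL80 arm. Only large clones that have lost that marker would be candidates.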